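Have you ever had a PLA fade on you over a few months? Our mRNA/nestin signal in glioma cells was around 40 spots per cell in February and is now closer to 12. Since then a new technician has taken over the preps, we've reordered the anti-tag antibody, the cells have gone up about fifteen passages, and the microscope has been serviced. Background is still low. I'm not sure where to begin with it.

My first suspect would be the new anti-tag antibody, since a weaker lot or lower stock concentration gives just this loss of spots with clean background. Next come small changes in the prep, ageing ligase, polymerase or probes, and nestin drifting with passage. The microscope is less likely but quickest to exclude.

1. Image beads or a well-preserved February slide with the original settings, and run the February images through your current analysis. If the image is unexpectedly dim, check illumination and filters.
2. Compare antibody catalogue numbers and concentrations, then test half, one, two and four times your usual amount, alongside any old stock and no-probe controls. Recovery at a higher concentration gives you your new dilution; otherwise, request another lot.
3. Have the technician and an experienced colleague process sister coverslips. Watch probe delivery, fixation, drying and wash buffer left before the enzyme steps.
4. Check RNA probe brightness and run a trusted PLA pair. Dim probes suggest delivery or degradation problems, while a weak control pair calls for fresh kit reagents.
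5. Compare nestin staining and PLA in current and early-passage cells, and test for mycoplasma. If the early cells recover the signal, switch back.

Thaw that vial today so it is ready if needed. Once the signal returns, reserve the working antibody lot and include a reference coverslip in every run.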